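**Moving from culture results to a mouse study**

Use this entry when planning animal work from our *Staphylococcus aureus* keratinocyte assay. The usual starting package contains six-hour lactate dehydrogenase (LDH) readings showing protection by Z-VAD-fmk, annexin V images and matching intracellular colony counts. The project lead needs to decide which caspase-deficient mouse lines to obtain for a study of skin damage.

1. Hold the order, because the protection may have a bacterial explanation. Z-VAD-fmk also inhibits staphopain A, a staphylococcal protease that promotes annexin V-positive, apoptosis-like epithelial death. Counts miss this because invasion and early replication do not need the enzyme.
2. Titrate the drug against purified staphopain A with a fluorogenic substrate and vehicle, no-enzyme and E-64 controls. This shows whether our dose can inhibit it, although the extent inside cells remains unknown.
3. Repeat the assay with wild-type, protease-deficient and complemented bacteria. Subtract matched uninfected wells and compute protection as 1 − (drug LDH / vehicle LDH). Retained protection in the mutant indicates another target, while lost protection leaves both staphopain and downstream caspases possible.
4. Continue to ten hours or beyond if needed. Expect the mutant to lack most early lysis, leaving little to protect against until it catches up.
5. Knock out candidate caspases in keratinocytes, and image activation in unedited cells. Order mice only if knockout protects and activation precedes rupture, because caspases can switch on late without causing death.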